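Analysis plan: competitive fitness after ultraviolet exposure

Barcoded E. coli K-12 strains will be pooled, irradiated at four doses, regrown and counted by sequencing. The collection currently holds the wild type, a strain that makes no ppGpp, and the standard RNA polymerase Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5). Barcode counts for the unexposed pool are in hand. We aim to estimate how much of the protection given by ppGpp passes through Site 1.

The primary contrast will use an added strain, β′ K615A I619A D622A Q623A with ω intact, which removes guanine recognition. The standard allele spares most of the guanine pocket, so modest barcode depletion could greatly understate the site's role. We expect the added strain to approach ppGpp-null sensitivity.

Before interpreting counts, we will titrate purified wild-type and mutant elongation complexes against radiolabeled ppGpp and measure binding on nitrocellulose. This will include the standard allele, whose residual binding is plausible but unconfirmed. Weak depletion will support a minor role only where binding is demonstrably lost.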